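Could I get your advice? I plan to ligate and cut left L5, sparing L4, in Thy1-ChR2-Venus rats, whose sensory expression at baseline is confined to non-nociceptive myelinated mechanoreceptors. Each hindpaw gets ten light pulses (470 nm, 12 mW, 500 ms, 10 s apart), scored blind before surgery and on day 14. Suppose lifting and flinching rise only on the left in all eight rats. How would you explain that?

I'll follow the signal from the lamp. Some light scatters, some becomes heat, and some reaches channelrhodopsin in skin endings. Each pulse carries only 6 mJ, with ten seconds for cooling, so painful heating is unlikely. A visible flash should affect both paws similarly.

Next, which fibers fire? The cut L5 axons no longer reach the skin, so input travels mainly through spared L4. Could injury have switched on channelrhodopsin in its nociceptors? Spared neurons do change gene expression, but enough nociceptors would need to activate a previously silent transgene and deliver functional channel to their terminals, in all eight rats. That seems much less likely than continued firing of fibers already expressing it. Checking Venus against nociceptor markers in L4 would confirm this.

The spikes then enter the dorsal columns and dorsal horn, where inhibition normally keeps touch input from driving nociceptive circuits. Injury weakens that inhibition on the affected side, allowing the same input to produce the movements you score.

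I would therefore explain the result as Aβ-mediated allodynia-like behavior: spared touch fibers now evoke nocifensive responses, most likely through disinhibition and sensitization in the left dorsal horn. Increased excitability of those fibers could contribute too.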